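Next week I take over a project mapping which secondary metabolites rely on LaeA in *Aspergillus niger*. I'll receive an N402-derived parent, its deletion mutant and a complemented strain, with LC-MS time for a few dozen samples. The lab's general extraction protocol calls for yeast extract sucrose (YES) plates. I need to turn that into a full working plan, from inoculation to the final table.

The choice of medium matters most. In this lineage the mutant makes little or no asperrubrol, atromentin or JBIR86 on Czapek yeast autolysate (CYA) agar, yet makes all three on YES. Following the general protocol could lead me to call them independent. YES might activate the pathways without LaeA, or output might fall on both agars and stay detectable on YES. My plan shouldn't assume either.

1. I'll make CYA the main medium. I'll add YES for the few compounds the parent makes only there. Liquid nitrate minimal medium will be third, since it shows the asperrubrol loss and a large gain in another compound, although it misses atromentin and JBIR86.

2. I'll grow all three strains in triplicate on each medium, making 27 cultures. Plates get seven days at 25 °C in darkness, and the liquid cultures get matched conditions and a common harvest time.

3. At harvest I'll measure pH, because these mutants fail to acidify some media and that could indirectly cause the CYA losses.

4. I'll cut three plugs of about 0.6 cm² per plate, extract with ethyl acetate, dichloromethane and methanol, dry the extracts, and redissolve them in methanol for LC-MS. From the liquid cultures I'll extract equal volumes.

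5. For every compound and medium, I'll divide mean mutant area by mean parent area and inspect the replicate spread. I'll look for gains too, including peaks found only in the mutant. If neither strain makes a compound, that medium says nothing about it.

6. I'll check that complementation reverses each clear change. Wherever pH differs between strains, I'll repeat on buffered medium before claiming direct regulation.

7. I'll drop a medium from later work only if its ratios agree with those on one I keep.

My final table will report dependence separately by medium. I'll call a compound independent only if it is unchanged on at least two contrasting media where the parent makes it, and I'll name them.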